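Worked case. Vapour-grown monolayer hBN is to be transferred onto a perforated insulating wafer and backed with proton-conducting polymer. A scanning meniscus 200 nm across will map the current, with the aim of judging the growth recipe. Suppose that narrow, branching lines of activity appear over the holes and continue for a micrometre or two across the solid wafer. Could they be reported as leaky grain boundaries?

Begin with the portions over solid wafer. A current requires a complete path, and an entrance through the top layer supplies only half of one. Where the floor is closed, the carriers must also travel sideways to an exit. A line on a map may therefore mark where onward travel is possible, even if the layer above is flawless.

Intact monolayer hBN already admits protons. In exfoliated crystals, wrinkles can provide the onward route to a polymer-backed hole, probably because their cavities hold water. That rests on few observations, and its extension to grown films needs checking. Grain boundaries and pinholes really can dominate in these films, but a boundary alone would not explain passage across an insulating wafer. Assigning every line to one could exaggerate the defect density and condemn a good recipe.

The current map alone thus cannot support the report, since wrinkles connected to holes may give the same pattern. Image the coated sample by atomic force microscopy, in height and adhesion, extending the field to adjacent holes. Look for ridges a few nanometres high and tens of nanometres wide, and superimpose the current. A conducting ridge should appear about 200 nm wide, because the meniscus broadens it. Classify lines that follow ridges to holes as consistent with channel transport, and examine the remainder for film defects, wafer damage or leakage.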